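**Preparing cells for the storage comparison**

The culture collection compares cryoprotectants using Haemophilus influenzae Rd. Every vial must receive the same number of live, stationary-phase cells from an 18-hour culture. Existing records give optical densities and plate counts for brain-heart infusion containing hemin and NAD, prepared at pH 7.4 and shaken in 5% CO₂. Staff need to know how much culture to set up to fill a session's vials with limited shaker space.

Harvest counts arise from growth followed by hours in broth that the cells have acidified. Scaling up from near-neutral records may therefore demand about four times the volume needed with a pH 9.0 start.

1. Adjust autoclaved, cooled broth to pH 7.5, 8.5 and 9.0 with NaOH, then filter. The organism tolerates this range, and the base probably offsets acidic waste.
2. Add hemin (10 µg/ml) and NAD (2 µg/ml) at inoculation, since NAD is unstable in alkali. Omit ornithine, whose breakdown can raise pH enough to kill the culture.
3. Grow equal inocula for 18 hours on three dates, because the benefit is established only narrowly and needs local confirmation.
4. Record final pH and plate dilutions, as optical density includes dead cells. Select the highest CFU/ml, calculated as colonies × dilution factor ÷ ml plated.
5. Set culture volume to vials × CFU per vial ÷ that CFU/ml, allowing extra for handling losses.
6. Check recovery after thawing and use one starting pH for all cryoprotectants, because growth conditions may influence freezing tolerance.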